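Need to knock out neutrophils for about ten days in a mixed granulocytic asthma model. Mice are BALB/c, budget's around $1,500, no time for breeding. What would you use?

I'd use anti-Ly6G, clone 1A8, in a low-endotoxin in vivo grade. It generally depletes better in BALB/c than in C57BL/6. Give 200 µg intraperitoneally the day before the first challenge you want covered, then every 48 hours, with rat IgG2a (2A3) for controls.

Six doses come to 1.2 mg per mouse, so 25 mg covers about 16 mice plus a pilot. Get quotes from Bio X Cell, Leinco or ichorbio, including the isotype, as both together could use most of your budget.

One risk is rebound during the second week, from increased marrow output and anti-rat antibodies. Pilot three challenged mice per antibody, checking blood on days 2, 6 and 10 and lavage at the end, and aim for roughly 90% depletion. The injected antibody masks Ly6G, so surface staining will falsely suggest success. Gate on CD11b-positive, Ly6C-intermediate, Siglec-F-negative cells or stain Ly6G intracellularly, and confirm on cytospins.

Eosinophils in allergic lungs can also express Ly6G and be depleted. This varies by model, so compare their absolute counts between pilot groups, gating without Ly6G. If they fall, you'll need an eosinophil-depleted comparison, such as anti-CCR3 with its own isotype, before crediting neutrophils. If that's unaffordable, attribute effects to Ly6G-expressing cells.

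If neutrophils rebound, switch to 25 µg of 1A8 daily plus 50 µg of anti-rat kappa (MAR 18.5) every other day, which improves clearance and uses less 1A8. A CXCR2 antagonist is the alternative if blocking airway recruitment would answer your question. Avoid anti-Gr-1 (RB6-8C5), which also hits monocytes, and cyclophosphamide, which disrupts the allergic response itself.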